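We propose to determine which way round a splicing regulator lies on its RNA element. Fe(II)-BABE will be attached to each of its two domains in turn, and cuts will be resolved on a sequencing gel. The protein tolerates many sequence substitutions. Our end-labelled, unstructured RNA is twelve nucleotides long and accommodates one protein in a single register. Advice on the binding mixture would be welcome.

Review: Relaxed specificity on unfolded RNA often means that a tethered probe cuts from many positions, blurring the map. On long pre-mRNA, dilute nuclear extract can reduce this background, probably by covering the weaker sites. However, the problem requires spare RNA on which the protein can settle, and this substrate offers only one position. Competitors would have nothing to cover except the site under study.

Purified components are appropriate. Use 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Include the usual mock-conjugated cysteine-free control, and compare which end of the RNA each domain cuts.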